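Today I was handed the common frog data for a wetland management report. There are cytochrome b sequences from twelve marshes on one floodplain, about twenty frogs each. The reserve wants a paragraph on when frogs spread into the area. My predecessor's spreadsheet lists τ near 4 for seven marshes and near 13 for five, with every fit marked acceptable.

Two clusters of τ on one floodplain catch my eye. The spatial expansion model has room for only one nonzero mismatch peak. If these frogs carry two, each fit could have followed the locally taller one and passed anyway. I can't yet call some marshes older, and an average could date a time when nothing happened.

I'll refit every variable marsh with ten or more sequences and draw the expected curve over the observed one to see what was left out. Then I'll pool the marshes, differentiated or not, since drift can erase a peak locally. That plot is only diagnostic. Structure makes peaks too, so I need to find the same ones inside marshes.

With one consistent peak and a good fit, I would just quote τ and its bootstrap interval. These split values mean I need to simulate both a single expansion and two in succession. SPLATCHE may need altering for the latter, where I fill a grid and then let about 50 founders colonize an empty one. I'll start at 50 × 50 demes, carrying capacity 50, migration rate 0.1 and growth rate 0.2, then adapt those to frogs. The peaks will set the times, and the sampling will copy ours.

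For each history I'll run 1,000 replicates and lay our data over the mean and 95% envelope. I also want to see single runs vary among marshes as ours do. Nonsignificant Tajima's D or Fu's Fs won't put me off, since double expansions can easily leave both unremarkable.

For any peak that holds up, years = mode × g/(2μL), using years per generation, mutations per site per generation and fragment length. I'll give the spread over marshes and plausible rates, because a rate ten times slower makes everything ten times older.

The report must call two dates provisional, as I'd be judging one locus by eye against simulations tuned to it. Secondary contact or ancient subdivision would make the peaks reflect lineage divergence instead. I'll map the haplotype groups for contact zones and request nuclear data.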